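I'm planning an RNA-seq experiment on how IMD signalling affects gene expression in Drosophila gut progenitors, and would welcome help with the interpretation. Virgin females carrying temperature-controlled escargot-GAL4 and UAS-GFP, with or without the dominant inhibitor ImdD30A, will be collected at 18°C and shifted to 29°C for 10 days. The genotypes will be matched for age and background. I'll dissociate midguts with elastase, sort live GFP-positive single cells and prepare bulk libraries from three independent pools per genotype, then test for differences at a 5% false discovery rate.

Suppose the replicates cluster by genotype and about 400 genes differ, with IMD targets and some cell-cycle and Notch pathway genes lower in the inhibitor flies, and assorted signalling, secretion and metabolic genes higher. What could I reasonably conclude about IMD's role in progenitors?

Let's follow the cells through the protocol. Warming, GAL4 and GFP can all stress them, elastase strips contacts and surface proteins, and sorting adds shear. Dissection also exposes them to bacterial peptidoglycan. Both genotypes share these steps, so most effects cancel, although brief IMD stimulation could somewhat widen the gap in immune targets.

Next we ask what else GFP labels. Escargot is active in enteroendocrine precursors and some enteroendocrine cells, so extra endocrine cells could raise a few secretion genes. However, halving progenitor transcripts by dilution would require about half the pool to be replaced, which is unlikely. Even a small excess should produce a coordinated rise in prospero and hormones such as Tk and AstA. We can check those in the same data, but an assorted list doesn't suggest that contamination dominates.

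We can reasonably conclude that IMD activity in progenitors sustains immune target expression and influences, directly or indirectly, cell-cycle, Notch and metabolic programmes. Since we pool stem cells and enteroblasts, some changes may reflect their proportions. Effects on division and differentiation are then sensible predictions to test with PH3 counts and a Notch reporter.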